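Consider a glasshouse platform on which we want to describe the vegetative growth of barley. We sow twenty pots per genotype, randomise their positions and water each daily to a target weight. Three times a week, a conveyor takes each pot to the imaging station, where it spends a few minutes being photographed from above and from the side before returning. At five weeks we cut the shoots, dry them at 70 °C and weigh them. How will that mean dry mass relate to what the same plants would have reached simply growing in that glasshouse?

The final measurement comes from a balance, which responds to the shoot material remaining after drying. Leaf overlap, camera angle and image calibration cannot enter that number. Drying to constant mass at 70 °C is standard and would treat imaged and unimaged shoots alike, so any difference would have to reflect a real change in growth.

The most plausible cause is mechanical disturbance. Repeated shaking or brushing can shorten cereal shoots and reduce biomass, and a conveyor does make leaves sway. To shift the mean appreciably, however, the stimulus would need to be strong or frequent enough to depress growth for much of the five weeks, or to break leaves. Here there are about fifteen brief trips, with the plants carried by their pots. Young barley is flexible and already experiences ventilation draughts and daily watering. Clear touch responses usually involve deliberate, often daily, bending or rubbing, so this gentle transport is unlikely to add much. Visible snagging or torn leaves would change that assessment, but nothing described suggests either.

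Time away from glasshouse light is smaller still. Allowing roughly five to ten minutes per visit gives one to two and a half hours in total, against about 500 hours of daylight. That is around half a percent or less, and it remains minor even after allowing for compounding growth. Watering to target weight also prevents the trips from creating a lasting difference in water supply.

The mean dry mass should therefore be essentially the same as that of plants left in place in the same pots, at the same spacing and with the same watering. Any handling effect is likely to be a few percent at most, as a rough estimate, and small relative to ordinary variation between plants. The result can be taken as representative of five-week shoot growth in that glasshouse.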